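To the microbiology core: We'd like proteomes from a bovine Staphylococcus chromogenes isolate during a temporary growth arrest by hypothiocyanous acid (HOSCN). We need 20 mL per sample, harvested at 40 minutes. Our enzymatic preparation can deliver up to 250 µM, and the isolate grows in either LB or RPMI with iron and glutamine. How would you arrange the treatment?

Thanks for the details. You have a ceiling on dose and a free choice of medium, so that choice may decide whether you get any effect. A medium is both a reaction mixture and the cells' food, and the combined effect on a reactive compound is hard to forecast on paper. Most people would pick RPMI because it has little thiol to quench HOSCN. You could then spend your budget on proteomes of cells that never stopped growing.

We say this because S. aureus COL defies that forecast. In LB, roughly 135–250 µM produces a delay of 60–120 minutes and then normal growth, whereas in supplemented RPMI even 250 µM barely registers. The evidence covers one strain and the reason is unknown, so your isolate needs its own test.

We propose starting in LB. We'll split three independent cultures at OD540 0.5, add freshly quantified, enzyme-free HOSCN at 0, 95, 135, 175 and 250 µM in equal volumes, and follow them for four hours. An RPMI pair, at zero and 250 µM from that batch, should reveal whether the ranking carries over. We'll then prepare your samples under whichever condition gives a reversible arrest lasting well beyond 40 minutes with no fall in viable counts.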